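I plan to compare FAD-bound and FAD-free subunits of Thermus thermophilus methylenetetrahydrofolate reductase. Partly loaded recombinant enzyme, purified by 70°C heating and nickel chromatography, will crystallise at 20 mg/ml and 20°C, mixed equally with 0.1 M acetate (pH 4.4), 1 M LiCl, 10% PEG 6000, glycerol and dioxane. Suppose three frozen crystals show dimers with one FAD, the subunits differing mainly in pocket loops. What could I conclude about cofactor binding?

You could conclude that the dimer can hold FAD in one subunit while the other stays folded and empty, and that binding is associated with local changes in the pocket loops rather than a change of overall fold.

Could pH 4.4 have irreversibly denatured the FAD-free subunit? That would mean substantial loss of its native structure, giving aggregation or poor density across much of the chain. Here it keeps the same fold as its partner, forms the dimer and packs reproducibly in three crystals. Both subunits sit in the same liquor, and the protein is robust enough to survive purification at 70°C. The differences also lie just where losing contacts with FAD should put them, so acid damage is not a credible explanation.

Superpose the two subunit cores and describe which loop residues move or become ordered around the flavin, ribityl phosphate and adenine. This gives you the bound and free comparison within one crystal. Because the starting enzyme was only partly loaded, one FAD per dimer does not by itself establish negative cooperativity.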